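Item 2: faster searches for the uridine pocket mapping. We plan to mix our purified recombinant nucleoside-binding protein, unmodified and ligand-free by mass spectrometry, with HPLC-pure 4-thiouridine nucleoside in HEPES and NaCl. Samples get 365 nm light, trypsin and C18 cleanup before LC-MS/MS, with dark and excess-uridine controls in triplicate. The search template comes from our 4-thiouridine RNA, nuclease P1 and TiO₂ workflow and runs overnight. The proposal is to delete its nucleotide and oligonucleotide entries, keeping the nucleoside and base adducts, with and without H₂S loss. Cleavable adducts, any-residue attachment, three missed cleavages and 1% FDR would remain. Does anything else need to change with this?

Deleting search entries is harmful only if the sample can contain the species they describe. In the RNA workflow, nuclease P1 leaves phosphate-bearing nucleotides and short oligonucleotides on peptides. Here the photoreactive material is a free nucleoside, with no phosphate and no chain.

The shortened search could miss real products if something supplied those missing parts. Copurified RNA or nucleotide is the obvious candidate, but the protein is unmodified and ligand-free by mass spectrometry. Nucleotide contamination of the reagent is excluded for practical purposes by its HPLC purity. Even an unsuspected kinase activity would have no phosphate donor in HEPES and NaCl. The deleted entries therefore have no credible source.

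A more serious inheritance would be TiO₂ enrichment, which relies mainly on phosphate and could discard the wanted peptides. The stated preparation uses only trypsin and C18, however, so retention depends largely on the peptide itself. Unmodified peptides will dominate without enrichment, but the digest of one purified protein is simple enough to make direct analysis reasonable.

The remaining entries fit the expected chemistry. Crosslinking can proceed with loss of H₂S, and the glycosidic bond can break during handling or fragmentation, leaving the base attached. Nucleoside and base adducts in both forms, with cleavage allowed, cover those outcomes. Any-residue attachment avoids prejudging the pocket, and three missed cleavages accommodate an adduct that obstructs trypsin.

A correctly identified adduct could still come from a chance surface collision, but excess uridine tests that directly. It competes for the pocket while absorbing essentially nothing at 365 nm, so reduced labelling cannot be explained by shading. Dark samples reveal light-independent products. A 1% FDR is only a rough estimate when identifications are few, but a chance match is unlikely to recur in triplicate while also depending on light and responding to competition.

The edit removes products this mixture cannot reasonably form and retains those it should. Delete the nucleotide and oligonucleotide entries and run everything else unchanged.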